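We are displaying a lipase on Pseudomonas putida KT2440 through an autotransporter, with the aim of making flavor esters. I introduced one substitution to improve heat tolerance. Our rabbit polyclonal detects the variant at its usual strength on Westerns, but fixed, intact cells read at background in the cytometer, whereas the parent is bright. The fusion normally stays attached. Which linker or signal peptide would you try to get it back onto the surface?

Shave the cells with proteinase K before you redesign anything, because the lipase may already be outside. A substitution can apparently rearrange a folded passenger enough to hide it from a polyclonal that still binds the denatured protein. Direct evidence is sparse, so check your own variant.

1. Start with 20 µg/mL protease and 10^9 unfixed cells/mL at 37°C. Find a time that strips the parent but leaves a protease-sensitive periplasmic protein intact.
2. Digest the variant likewise, stop the reaction, and blot treated and untreated cells with your rabbit serum. Band loss with the control preserved indicates exposure.
3. For confirmation, put a triple FLAG tag near both passengers' C termini, away from the substitution. Verify unchanged expression, then co-stain for tag and lipase with untagged and export-defective controls in the same strain.

Tag signal without serum signal means the lipase is displayed. Rework export only if the variant lacks surface tag, resists shaving, is digested after permeabilization and is not released. If the assays disagree, leave the question open.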